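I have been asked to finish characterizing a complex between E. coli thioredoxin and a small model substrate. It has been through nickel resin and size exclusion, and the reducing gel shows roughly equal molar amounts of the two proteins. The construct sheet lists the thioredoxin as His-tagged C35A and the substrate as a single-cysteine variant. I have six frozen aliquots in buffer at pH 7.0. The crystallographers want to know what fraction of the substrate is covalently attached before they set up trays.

My default is to block thiols with N-ethylmaleimide (NEM) and run a nonreducing gel, but the thioredoxin fold makes me pause. In a two-cysteine active site, the first cysteine holds the partner and the second can release it. If that resolving cysteine is buried, it can apparently escape NEM and break the bond as SDS unfolds the protein. The gel may then read several times too low, and I would have to treat it as a lower bound.

Could that happen here? This thioredoxin normally has just two cysteines, Cys32 and Cys35, and C35A removes the resolving one. The substrate has only one. A linked pair therefore contains no free thiol at all. Unlinked molecules may carry one, and ordinary blocking deals with those. I can use the default.

1. I will thaw an aliquot and add fresh NEM to 20 mM for 10 minutes at room temperature, so that unlinked molecules cannot form or exchange disulfides during handling.
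2. I will divide it equally, adding nonreducing SDS buffer to one half and SDS buffer with 100 mM DTT to the other. That is a comfortable excess over the NEM.
3. Both halves get 5 minutes at 95°C.
4. I will load equal amounts, leaving empty lanes between them so that DTT does not diffuse across.
5. After staining, I will measure the substrate monomer bands within the linear range and subtract background.
6. The linked fraction is 1 − (nonreduced monomer intensity ÷ reduced monomer intensity).
7. I will confirm that the shifted band runs at the size of the heterodimer and vanishes on reduction, since substrate homodimers would also deplete the monomer.

After repeating this with two more aliquots, I will give the crystallographers the mean and spread as a direct estimate of covalent attachment. No further constructs or special quenching are needed.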